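How can a good antibiotic fail against susceptible bacteria? When they grow inside catheter pieces implanted under a mouse's skin, tissue plugs the tubes and probably keeps the drug out. Splitting the tubes beforehand can reveal its activity. Any test that works from the outside inward can mistake shelter for a lack of response.

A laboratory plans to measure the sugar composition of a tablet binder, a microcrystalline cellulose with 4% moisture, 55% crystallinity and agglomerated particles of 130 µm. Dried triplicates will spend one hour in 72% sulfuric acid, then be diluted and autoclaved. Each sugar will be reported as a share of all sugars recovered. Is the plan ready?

The acid, like the drug, must reach an enclosed target. Some coarse grades resist the one-hour swell, probably through slow penetration, and ordinary crystallinity gives no warning. If a fifth of the glucan stayed undissolved, a true hemicellulose share of 3% would read about 3.7%, with the total still showing 100%.

The plan therefore needs changing. Ball-mill the binder, dry it, and swell 5 mg in 50 µL of acid for four hours at room temperature. Treat this time as a starting point: it yields more glucose from resistant material while xylose and mannose hold steady. Calculate against dry mass, and declare any shortfall, since 6–7% can remain unexplained.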